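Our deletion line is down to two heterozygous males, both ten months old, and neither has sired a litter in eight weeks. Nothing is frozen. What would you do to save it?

I would call your transgenic core today and book sperm freezing with IVF, since males that have stopped breeding often still have usable sperm.

Meanwhile, give each male two fresh females aged 8 to 12 weeks and check plugs daily, but don't let this delay collection beyond a week or two.

Reconfirm genotypes, then collect from one male, using some sperm fresh for IVF with wild-type oocytes of the same background and freezing the rest. Collection is usually terminal, so keep the second until you know the outcome. If motility or fertilisation is poor, ask for ICSI. About half the pups should be carriers.

Should either male die, refrigerate the body without freezing it and ring the core immediately, because epididymal sperm can often be recovered for a day or two.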